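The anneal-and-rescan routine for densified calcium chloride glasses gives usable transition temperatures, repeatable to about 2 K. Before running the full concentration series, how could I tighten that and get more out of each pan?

Repeatability of 2 K is already workable, and about 1 K is a reasonable target. I'd spend a day on these changes, then start the series:

1. Standardize thermal contact, usually the largest source of scatter. Use similar masses, around 10 mg, spread thinly in flat, frost-free pans.
2. Fix the history, including pressure release, transfer time, anneal and cooling rate, because these glasses relax during handling.
3. Calibrate on heating at your scan rate, using cyclopentane's solid transitions near 122 and 138 K, and keep the helium flow and coolant level steady.
4. Use identical baseline windows and onset constructions throughout.

To get more from each pan, step the anneal temperature up by 3 to 5 K per cycle, holding for a fixed five minutes. Below the first exotherm, repeat one scan to confirm reversibility, then try 10, 20 and 30 K/min with matched cooling for an apparent activation energy. Compare the glass transition before and after that exotherm too. In pressure-annealed samples, a separate, lower one beforehand supports polyamorphism, while the same large one both times suggests relaxation. This may not hold for every salt or preparation, so check with diffraction. Finally, crystallize, rescan for a baseline where the trace is featureless, and melt. The liquidus checks concentration, and reweighing the sealed, dried pan gives the sample mass if you tared it.

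Try three pans of one composition first. If rescans agree but pans differ, work on loading, and if rescans drift, lower the anneal temperature. Then run the concentrations in random order, repeating one as a control.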